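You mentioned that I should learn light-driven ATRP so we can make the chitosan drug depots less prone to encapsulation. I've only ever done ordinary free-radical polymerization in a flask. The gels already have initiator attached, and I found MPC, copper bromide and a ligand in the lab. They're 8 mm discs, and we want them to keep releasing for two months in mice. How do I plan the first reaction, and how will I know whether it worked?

Start with a small run on drug-free discs, with soluble initiator added to keep the chains short and let you follow the reaction by NMR. The handling resembles your flask polymerizations, but chains grow from the attached initiator, with copper keeping growth even. Check the labels first: you want blue-green-dissolving copper(II) bromide, and either TPMA or Me6TREN.

Aim for about ten repeat units, since micrometre-thick growth can roughen a gel and provoke more fibrosis than no coating. Chain length is roughly conversion × [monomer]/[soluble initiator].

For 5 mL of 1:1 methanol and water, try 0.74 g MPC (500 mM), 53 mg 2-hydroxyethyl 2-bromoisobutyrate (50 mM), 0.3 mg copper(II) bromide and about 2 mg ligand, pipetting the small amounts from stocks. Excess ligand helps light activate the copper. Soak the discs in this for 30 minutes in the dark, bubble nitrogen through for 30 minutes, then illuminate at 365 nm and roughly 5 mW/cm², with a fan for cooling. Stand the discs upright so both faces get light. Run separate vials for 1, 2 and 20 hours, plus one with initiator-free discs, and stop by opening to air.

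Chitosan holds copper, which can itself cause inflammation. Wash with 10 mM EDTA at pH 7.4, then saline for several days, and check the residue by ICP-MS.

Shrinking vinyl peaks in the solution NMR, against an internal standard, give conversion. Grafting can show as phosphate bands near 1240 and 1080 cm⁻¹ by ATR-FTIR, but chitosan overlaps here and a thin brush is easily missed, so confirm with phosphorus by XPS against the washed initiator-free control. Then look for lower fluorescent fibrinogen adsorption. The contact angle may barely change. If nothing polymerizes, suspect oxygen first, then chitosan taking up the catalyst, so degas longer and double the copper and ligand. If only the solution polymerizes, check the attached initiator. Without a suitable lamp, slowly added ascorbic acid can replace light.

Choose the shortest exposure that gives clear phosphorus and leaves the discs no rougher than bare ones by optical profilometry, and load the drug afterwards if possible. Before using mice, compare coated and uncoated release for two months at 37 °C, including lysozyme, since eroding chitosan can take its coating with it. Capsule thickness against bare discs at eight weeks is the final test, as the best chain length for chitosan is uncertain.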